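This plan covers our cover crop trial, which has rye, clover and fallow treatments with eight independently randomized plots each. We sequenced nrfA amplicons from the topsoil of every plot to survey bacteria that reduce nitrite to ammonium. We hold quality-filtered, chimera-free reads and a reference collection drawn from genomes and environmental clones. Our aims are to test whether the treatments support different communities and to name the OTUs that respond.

Before classifying anything, we will write the gene clade into every rank of every reference lineage:

`CladeX_Bacteria;CladeX_Phylum;CladeX_Class;CladeX_Order;CladeX_Family;CladeX_Genus;`

This matters because nrfA has at least eighteen clades that cut across organismal taxonomy. With plain lineages, divergent sequences share a label while close relatives carry different ones. Bootstrap votes scatter, and many OTUs stop at Bacteria. Prefixes let those votes accumulate for a clade even if the phylum stays uncertain.

**References.** We will use published clade assignments and place the remaining sequences on a protein tree with known members. Each gene copy will be labeled by its own position, never by its organism's name. Uncertain placements will be marked unassigned. Environmental clones within clades will stay, with missing ranks padded, since they may be our OTUs' nearest relatives.

**Clustering.** We will use OptiClust, starting at 97% similarity. Abundance-based greedy clustering can pull distinct sequences into large OTUs, giving coarser names and weaker treatment contrasts. Tightening its threshold may only multiply the OTUs.

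**Classification.** Representatives will go through mothur's classify.seqs with an initial cutoff of 50, a permissive value that refers to bootstrap support rather than sequence identity.

**Validation.** Evidence for this labeling is limited, and its accuracy is not established. We will classify against identical references with and without prefixes and compare the fractions assigned at each rank. We will also classify held-out references to measure errors and choose the final cutoff.

**Treatment tests.** We will run PERMANOVA on about ten separate rarefactions and state how consistently each contrast holds. We will use the full table, because differences may lie among the less abundant OTUs.

**Reporting.** Differentially abundant OTUs will be confirmed on the protein tree and listed by clade and deepest supported taxon. Summaries will keep a taxon's different clades separate.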